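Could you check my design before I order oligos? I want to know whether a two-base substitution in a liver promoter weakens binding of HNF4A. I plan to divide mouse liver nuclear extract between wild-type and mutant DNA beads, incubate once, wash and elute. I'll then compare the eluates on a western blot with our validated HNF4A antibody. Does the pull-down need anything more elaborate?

Your single parallel pull-down suits the question. That design can run into trouble when someone is hunting an unknown factor by mass spectrometry, where background proteins crowd the list and a little binding to mutant beads can get the true factor subtracted. Transferring each supernatant to fresh beads of the other type is then worth a pilot.

You are detecting one named protein with an antibody, which ignores that background. Any HNF4A on the mutant beads is part of your answer, since you want to know how much binding survives. Transferring supernatants would actually distort the comparison: the mutant beads would receive extract already depleted of HNF4A, exaggerating the effect of the substitution.

Load the two bead preparations with equal amounts of DNA, and give them equal portions of one extract containing poly(dI-dC). Wash them identically. Blot the eluates beside an input sample and a no-DNA bead control, keeping the signals within the linear range. Repeat the single pass with independent extracts, and report the ratio of mutant to wild-type signal.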